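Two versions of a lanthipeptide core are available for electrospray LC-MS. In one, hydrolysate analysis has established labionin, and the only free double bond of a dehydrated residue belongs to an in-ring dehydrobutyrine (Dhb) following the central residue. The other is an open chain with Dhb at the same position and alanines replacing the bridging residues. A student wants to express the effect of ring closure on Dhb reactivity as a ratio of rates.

Each β-mercaptoethanol addition moves a molecule into a peak 78.01 Da heavier. With thiol in large excess, unreacted peptide follows dU/dt = −kU, so the converted fraction is f = 1 − exp(−kt). If ionization is similar, f = adduct/(adduct + unreacted), giving k = −ln(1 − f)/t.

Crowding alone predicts a smaller k beside labionin's quaternary carbon. However, addition also requires planar Dhb to become tetrahedral. A ring that distorts it in that direction can lower the barrier, so assuming shielding can underestimate conversion more than tenfold. The geometric explanation is tentative, and other positions or ring types need their own measurements.

To keep the rates distinguishable, use mild conditions: 10 µM peptide, 10 mM β-mercaptoethanol and 20 mM Tris, pH 8.0, at 37 °C. Check that k agrees at one and five hours.

A starting expectation of 0.3 per hour predicts roughly three quarters conversion of correctly cyclized peptide in five hours. The open chain may show none. In that case, use its detection limit for f and report k(cyclic)/k(linear) as a lower bound.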